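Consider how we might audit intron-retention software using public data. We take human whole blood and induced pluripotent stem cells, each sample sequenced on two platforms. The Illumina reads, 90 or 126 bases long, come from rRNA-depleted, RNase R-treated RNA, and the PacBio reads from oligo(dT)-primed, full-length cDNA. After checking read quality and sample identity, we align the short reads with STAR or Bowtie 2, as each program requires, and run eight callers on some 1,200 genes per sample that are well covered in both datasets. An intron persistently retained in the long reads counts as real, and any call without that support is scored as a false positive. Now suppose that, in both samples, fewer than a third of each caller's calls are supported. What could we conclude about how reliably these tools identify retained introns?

Let's draw the molecules that reach each sequencer. On the PacBio side, oligo(dT) selects polyadenylated, linear transcripts. On the Illumina side, we keep non-polyadenylated RNA and then add RNase R, which digests most linear RNA while sparing circles and lariat loops. We have depleted from one library the very population that defines truth in the other.

Could the survivors look like retention? Intron-containing circles supply both intronic reads and exon–intron boundary reads. Excised lariats supply intronic coverage, which particularly misleads callers that don't demand boundary evidence. Meanwhile, digesting mature mRNA removes spliced reads from the denominator, inflating apparent retention. To explain our result, these sources would have to account for a large share of calls. That would be doubtful for circles alone in untreated RNA, but it is quite plausible after deliberate enrichment, with lariats and any surviving nascent RNA added.

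We may also miss real retention in the long reads, since long, intron-containing cDNAs are recovered less efficiently. Choosing well-covered genes helps with sampling, but doesn't make the RNA populations equivalent. Nor does agreement across eight callers and two samples reassure us, because all share the same mismatch.

So we can conclude that most calls from these RNase R libraries lack support in polyadenylated long reads, but we cannot read that as the tools' precision on ordinary RNA-seq. They may still perform poorly, and this design cannot tell us. We need poly(A)-selected short reads without RNase R, ideally from the same RNA, before scoring unsupported calls as false positives.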